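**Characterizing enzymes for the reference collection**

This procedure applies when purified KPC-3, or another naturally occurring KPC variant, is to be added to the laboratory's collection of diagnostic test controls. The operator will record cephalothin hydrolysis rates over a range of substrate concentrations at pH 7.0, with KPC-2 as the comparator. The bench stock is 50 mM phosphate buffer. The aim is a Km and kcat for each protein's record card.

The usual approach is to run everything in the bench phosphate, but phosphate competitively inhibits KPC-2 (apparent Ki about 7 mM) and makes its cephalothin Km at least three times that in dilute, salted HEPES. Whether variants share this response is not established, so test each one.

1. Begin in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. Simply thinning the phosphate restores only part of the comparator's efficiency.
2. Do not increase the working HEPES concentration, because that also raises the Km of KPC-2.
3. For each protein, obtain replicate saturation curves across 10 to 100 mM phosphate and HEPES. Fix the pH and level the ionic strength with NaCl, so that neither explains a difference.
4. Plot Km and kcat against buffer concentration. A trend shows dependence on the mixture. Before calling it competition, fit the curves globally and compare inhibition models.
5. Enter the dilute HEPES constants on the card with the full recipe and any trend, since only values from identical mixtures can be compared.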